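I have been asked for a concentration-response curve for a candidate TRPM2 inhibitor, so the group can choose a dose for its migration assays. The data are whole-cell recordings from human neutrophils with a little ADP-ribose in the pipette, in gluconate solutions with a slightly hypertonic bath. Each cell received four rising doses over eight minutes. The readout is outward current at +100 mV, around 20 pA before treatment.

I cannot fit these yet. Dialysis activates the "swelling-activated" anion current even in slightly hypertonic baths, and gluconate carries it. Because it grows while the doses rise, it could make the inhibitor look weak or incomplete.

I will request repeats with 100 µM NPPB in the bath throughout, after checking that NPPB spares TRPM2. Perforated patch would avoid the anion current but cannot deliver ADP-ribose. Evidence for needing NPPB in gluconate is qualitative, so I will also measure the eight-minute background without ADP-ribose, with and without blocker.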